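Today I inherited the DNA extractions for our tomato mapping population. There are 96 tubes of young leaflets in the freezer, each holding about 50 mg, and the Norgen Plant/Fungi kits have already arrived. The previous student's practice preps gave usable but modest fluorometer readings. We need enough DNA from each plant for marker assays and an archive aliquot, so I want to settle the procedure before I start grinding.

Most people would stretch the 65°C incubation to release more DNA. With this CTAB kit, though, heating can cost yield, possibly by dissolving polysaccharides that interfere with column binding. I will instead lyse the finely ground leaflets for ten minutes at about 25°C and leave the other steps alone. For tomato, I can expect roughly half again as much DNA, probably with better A260/A230. Since the evidence is limited, I will first compare both temperatures on equal portions of spare powder by fluorometry. I would still heat a grass or an SDS-based prep.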